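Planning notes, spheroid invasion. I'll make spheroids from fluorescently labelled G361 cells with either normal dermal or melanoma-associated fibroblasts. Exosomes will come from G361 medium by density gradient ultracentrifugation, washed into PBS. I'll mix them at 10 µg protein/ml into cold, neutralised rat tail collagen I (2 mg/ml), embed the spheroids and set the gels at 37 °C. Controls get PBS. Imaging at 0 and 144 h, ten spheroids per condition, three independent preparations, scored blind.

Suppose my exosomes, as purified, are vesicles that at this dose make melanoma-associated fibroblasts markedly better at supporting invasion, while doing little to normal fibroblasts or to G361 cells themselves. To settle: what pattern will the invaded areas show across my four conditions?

An exosome in this experiment passes from PBS into cold collagen that has already been neutralised, so it avoids the acidic stock. It then warms to 37 °C while fibrils assemble around it over some tens of minutes. Rupture or deformation is conceivable, but it would have to disable most of the dose to erase a marked effect. Collagen sets by mild self-assembly, without detergent, reactive crosslinker or appreciable osmotic shock. At 2 mg/ml the pores are roughly a micrometre or more across, against a vesicle of about 100 nm, so there is little to crush it.

Over the following hours, the vesicle diffuses through those pores or sticks to a fibril. Some vesicles will escape into the overlying medium, and others will lose activity well before 144 h. Could the exposure be too brief? The fibroblasts are surrounded by the full dose from the start, and cells moving outward meet further vesicles held in the matrix. Invaded area is also cumulative: early matrix remodelling and the head start it gives the melanoma cells remain visible even if the stimulus fades. Decay might trim the effect, but is unlikely to remove it.

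The fibroblasts meanwhile receive vesicles from their G361 neighbours. That background is present in the PBS controls too, and would hide the response only if it were already saturating, which is unlikely given the marked activity assumed for the added dose.

The expected pattern is therefore a selective increase. Spheroids with melanoma-associated fibroblasts should show a clearly larger fluorescent invaded area with exosomes than with PBS, and will probably be the highest of the four. Spheroids with normal fibroblasts should look about the same with either treatment. The two PBS baselines need not match, so the informative comparison is the exosome effect within each fibroblast type, relative to starting area, and the difference between those two effects.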